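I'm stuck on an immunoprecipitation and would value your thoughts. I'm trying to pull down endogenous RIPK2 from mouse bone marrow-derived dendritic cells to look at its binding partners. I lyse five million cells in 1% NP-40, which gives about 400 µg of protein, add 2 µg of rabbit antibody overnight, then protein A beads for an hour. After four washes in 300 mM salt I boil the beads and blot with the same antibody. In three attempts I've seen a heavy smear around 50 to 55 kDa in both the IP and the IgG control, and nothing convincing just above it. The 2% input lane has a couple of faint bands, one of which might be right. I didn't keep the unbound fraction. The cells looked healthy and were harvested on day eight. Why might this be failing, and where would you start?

The smear is almost certainly the heavy chain of your IP antibody, which the anti-rabbit secondary detects in both lanes. RIPK2 runs at about 60 kDa, so it could be hidden in a successful pull-down. I'd start by switching to a conformation-specific secondary, such as TrueBlot, with fully reduced samples, and running an 8% gel well down. If the smear persists, blot with a mouse antibody and cross-adsorbed secondary, or crosslink the IP antibody to the beads.

You may also have too little RIPK2 to see, as your input is only 8 µg. First blot 30 to 40 µg of lysate, ideally beside knockout or knockdown cells, to identify the right band. Then scale the IP up to 1 to 2 mg with 2 to 5 µg of antibody.

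The third possibility is that the antibody doesn't capture native RIPK2. Keep the unbound fraction and run it beside an equal share of input. Depletion relative to the IgG control means capture works. If neither depletion nor an IP band appears, try an antibody validated for mouse IP, with tagged RIPK2 as the fallback.

To retain partners, wash in 150 mM salt and include protease and phosphatase inhibitors. Add a sample stimulated with MDP for 30 to 60 minutes too, since several interactions depend on NOD2 activation.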